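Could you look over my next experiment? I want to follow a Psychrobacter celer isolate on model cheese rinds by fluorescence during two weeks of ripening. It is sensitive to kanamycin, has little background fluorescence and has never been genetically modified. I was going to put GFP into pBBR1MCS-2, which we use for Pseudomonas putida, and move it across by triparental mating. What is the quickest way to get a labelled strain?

Hold off on cloning GFP and get a mobilizable shuttle with a Psychrobacter replicon, such as pPS-BR. Your Pseudomonas vector may not replicate in this isolate, leaving you without transconjugants however well the mating goes. A native replication module can overcome that. Experience varies among labs, and plain pBBR1 does work in at least one strain, so try both vectors empty in your cheese isolate. Recover intact plasmid from purified colonies, then check what fraction stay resistant after two weeks of growth without antibiotic. Put GFP into a backbone that passes.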